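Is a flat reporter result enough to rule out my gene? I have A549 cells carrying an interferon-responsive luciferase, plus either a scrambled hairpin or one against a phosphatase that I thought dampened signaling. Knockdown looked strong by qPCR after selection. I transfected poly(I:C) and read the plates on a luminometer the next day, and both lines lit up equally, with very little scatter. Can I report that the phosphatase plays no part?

Best answer: Matching signals arise when a gene has no effect, but also when stimulation restores the silenced transcript, making the lines alike. This can happen within a day while control expression stays flat. How often is unknown, so check.

Harvest parallel wells of both lines, mock and stimulated, when you read luciferase. Calculate ΔCq as phosphatase Cq minus reference Cq, then the remaining fraction for each treatment, R = 2^−(ΔCq_knockdown − ΔCq_control). If stimulation pushes R toward 1, your flat result is inconclusive. Repeat the reporter assay with a CRISPR knockout.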